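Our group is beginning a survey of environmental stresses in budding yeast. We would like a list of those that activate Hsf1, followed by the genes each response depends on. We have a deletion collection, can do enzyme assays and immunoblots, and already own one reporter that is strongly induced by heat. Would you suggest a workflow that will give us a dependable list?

Most groups would screen with that reporter and require a second to agree, which keeps only the stresses both happen to see. Synthetic heat shock element (HSE) reporters driving lacZ can be sensitive to peroxide and poor for glucose starvation. Tagged Hsp26 and Btn2 can show the opposite preference, although heat induces all three.

1. Make separate HSE-lacZ, Hsp26-GFP and Btn2-GFP strains in each background. Measure β-galactosidase per milligram of protein, and blot GFP relative to actin.
2. Most importantly, challenge every reporter with every stress in wild type, across doses and times, at OD600 0.2-0.8.
3. Divide each signal by that of a mock given the same transfers. List a stress as a candidate if any reporter rises reproducibly. Otherwise, record activation as undetected.
4. Mutate the responding promoter's HSEs to test Hsf1 dependence, since Msn2 and Yap1 also act on native genes.
5. Assay deletions with the reporter qualified for that stress, using another stress to show it remains functional.

Experience varies among labs, so trust your step 2 results over the pairings I have described.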